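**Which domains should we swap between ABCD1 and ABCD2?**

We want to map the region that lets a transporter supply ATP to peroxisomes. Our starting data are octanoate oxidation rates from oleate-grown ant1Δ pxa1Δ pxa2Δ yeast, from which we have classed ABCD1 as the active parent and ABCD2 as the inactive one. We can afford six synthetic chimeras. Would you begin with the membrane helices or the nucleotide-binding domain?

**Best answer**

Retest both parents after overnight growth on 2% ethanol, without oleate or Tween 80, before ordering any chimeras. ABCD2 is probably active. Oleate gives rise to oleoyl-CoA, which seems to compete with ATP at ABCD2 while largely sparing ABCD1, so your swaps could end up mapping fatty acid preference.

Ethanol-grown cells oxidize enough octanoate for comparison with a matching empty vector. If both parents exceed it, you have no inactive parent and need another design. The mechanism remains unproven, so check whether adding oleate back diminishes ABCD2's gain.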